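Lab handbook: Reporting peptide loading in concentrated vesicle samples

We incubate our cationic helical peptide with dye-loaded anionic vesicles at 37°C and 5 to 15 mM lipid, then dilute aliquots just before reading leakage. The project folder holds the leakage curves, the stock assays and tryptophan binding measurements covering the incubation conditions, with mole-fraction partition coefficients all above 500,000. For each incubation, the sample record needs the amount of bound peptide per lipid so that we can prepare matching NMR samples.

Use total peptide divided by lipid, P/L, as usual.

1. Take both concentrations from the incubation before dilution, because that is the state the NMR samples must match.
2. Confirm that lipid is in large excess over W/K, where W is 55.3 M water and K is the partition coefficient. In dilute incubations, much of the peptide can remain free, and a K inferred from leakage can overstate binding. Free peptide then has to be measured. Here K comes from fluorescence, W/K is at most about 0.11 mM, and lipid is at least 45 times higher.
3. Estimate the lowest bound fraction as L/(L + W/K), since this limits the error. At 5 mM it is about 98%, and even a twofold fall in K would leave about 96% bound.
4. Enter P/L as the loading. For example, 100 µM peptide with 10 mM lipid gives 0.010 peptide per lipid. Further spectral measurements are unnecessary because they would barely change this figure.
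5. Note the lipid concentration beside the entry, so that nobody carries the approximation over to dilute samples.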